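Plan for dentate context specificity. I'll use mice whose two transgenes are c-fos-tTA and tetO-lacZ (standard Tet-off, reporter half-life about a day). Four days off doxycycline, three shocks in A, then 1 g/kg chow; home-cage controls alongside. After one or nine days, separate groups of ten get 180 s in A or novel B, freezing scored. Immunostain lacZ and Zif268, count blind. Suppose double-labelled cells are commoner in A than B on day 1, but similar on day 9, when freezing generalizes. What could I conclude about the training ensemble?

The overlap count depends on training cells still carrying their tag at retrieval. Off doxycycline, activity drives c-fos-tTA, which switches on lacZ in cells active during training and during the preceding home-cage days. Doxycycline chow then stops new transcription. Some tagging lines sustain expression through a doxycycline-insensitive tTA feedback loop, but these two standard transgenes have no such loop, so the tag is a finite stock of decaying protein.

With a half-life of about a day, roughly half remains on day 1 and about 1/500 on day 9. Even an extra day of synthesis while doxycycline takes effect and the message clears leaves less than 1%. Staining would need more than a hundredfold margin above threshold to retain the same population, which is unlikely for most cells. Those still scored would be a few of the strongest original expressers, together with cells recently labelled through leaky expression, which have no particular connection to A.

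Zif268, meanwhile, is made afresh at each test. On day 1 it is compared with a tag enriched for training cells, but on day 9 with a sparse tag that is probably mostly background. Similar overlap in A and B is then expected even if the original ensemble remains perfectly selective. Normalising to chance cannot recover cells that have become invisible. The telltale sign would be day 9 lacZ counts falling towards those of time-matched home-cage controls.

The results would support preferential reactivation of the training ensemble in A on day 1, and behavioural generalization by day 9. They would not show that the ensemble lost context specificity, because it would no longer be reliably labelled. That question needs a lasting tag, such as the self-sustaining TetTag system or TRAP2 with a permanent reporter, with confirmation that tagged cell numbers are comparable at both delays.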